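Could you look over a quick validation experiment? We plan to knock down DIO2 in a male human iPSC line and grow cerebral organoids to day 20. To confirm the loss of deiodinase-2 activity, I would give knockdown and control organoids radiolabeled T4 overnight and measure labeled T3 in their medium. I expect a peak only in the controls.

Measure the activity in sonicates, because even your controls may show no peak. Organoids this young can have active deiodinase-2 yet release no detectable labeled T3, so empty medium cannot confirm a knockdown.

Harvest both groups at the same age, sonicate on ice, and incubate with freshly purified outer-ring ¹²⁵I-T4 at one T4 concentration, under conditions giving linear product formation. Separate the T3 chromatographically, subtract tissue-free blanks, and normalize to protein and time. Judge the knockdown by that comparison, describing it as enzyme capacity rather than T3 production in living cells.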